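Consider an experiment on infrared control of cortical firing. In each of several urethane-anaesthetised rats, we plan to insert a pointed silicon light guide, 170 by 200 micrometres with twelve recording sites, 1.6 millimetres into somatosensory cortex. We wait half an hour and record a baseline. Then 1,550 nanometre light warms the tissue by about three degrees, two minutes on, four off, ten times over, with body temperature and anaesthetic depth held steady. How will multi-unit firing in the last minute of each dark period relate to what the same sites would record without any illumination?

Let's follow the heat first. Water absorbs the light within roughly a millimetre of the tip, and the warmth leaves through tissue, blood and the silicon itself. With a thermal diffusivity near 0.14 square millimetres per second, that region cools over seconds to tens of seconds. Our window opens three minutes after switch-off, so we expect only a small fraction of a degree to remain, with little accumulation across cycles.

Next we follow the neurons, which could drop out by dying. Insertion will kill some along the track, but that loss is also present without illumination. Heating would have to add its own injury. Starting from 37 °C or slightly below, we reach about 40 °C for twenty minutes in total, roughly equivalent to a third of a minute at 43 °C. That is well below usual damaging doses, provided three degrees describes the warmest tissue.

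Surviving cells could also carry an after-effect. Channel kinetics and spike shape follow temperature promptly, so detection at the electrode recovers as the tissue cools. Any rebound from adaptation or ion redistribution would have to last over three minutes, whereas after such mild warming we expect it to fade mostly within the first minute or so.

We should therefore see firing in the last dark minute close to what those sites would record without illumination, with no substantial cumulative decline caused by the light. It is a reasonable local baseline. It may wander from the initial recording as tissue settles and urethane states alternate, but that would happen in the dark too.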